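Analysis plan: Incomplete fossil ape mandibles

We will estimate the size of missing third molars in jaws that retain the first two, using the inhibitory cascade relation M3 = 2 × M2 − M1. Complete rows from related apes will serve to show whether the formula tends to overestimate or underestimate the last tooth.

"Size" here could mean crown length or length-times-width area, and neither is demonstrably superior. In cotton mice, third molars exceed this prediction in length but fall below it in area. Apes may or may not behave similarly, so we will check.

On one set of complete reference rows, we will measure every molar's maximum length and width, apply the formula separately to lengths and areas, and state the direction of each error. Every incomplete fossil will receive a length estimate and an area estimate, each accompanied by its own reference error.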